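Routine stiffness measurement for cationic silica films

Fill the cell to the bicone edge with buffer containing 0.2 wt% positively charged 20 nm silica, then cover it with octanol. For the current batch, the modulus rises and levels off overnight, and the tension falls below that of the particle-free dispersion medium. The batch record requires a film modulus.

1. Note which phase holds the particles. Sediment can mimic a film when water destabilizes dense particles in an upper oil. These are in the lower buffer and would sink away from the interface, so settling tests in wet octanol are unnecessary.

2. Accept the plateau as the film's response, since the lowered tension independently supports adsorption.

3. Apply the usual bulk drag correction, because both liquids contribute torque.

4. Run an amplitude sweep to confirm that the measurement strain was in the linear range, then record the plateau modulus.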